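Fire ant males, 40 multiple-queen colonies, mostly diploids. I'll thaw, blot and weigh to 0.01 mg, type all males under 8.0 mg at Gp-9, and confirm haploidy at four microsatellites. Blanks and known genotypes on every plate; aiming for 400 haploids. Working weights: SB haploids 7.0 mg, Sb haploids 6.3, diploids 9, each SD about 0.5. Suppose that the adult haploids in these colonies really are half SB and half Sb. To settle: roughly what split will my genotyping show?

Let's draw three bell curves, centred at 6.3, 7.0 and 9 mg, and put a line at 8.0. Our first concern is that the line trims the heavier SB haploids more than the Sb ones. It sits two standard deviations above the SB mean, so we lose about 2.3% of those, and 3.4 above the Sb mean, so we lose about 0.03%. Starting from equal numbers, we keep 977 SB for roughly every 1,000 Sb, which is 49.4% SB.

Now we set that 0.6-point bias beside the sampling error, which is 2.5 points for 400 males. To bias the result even that much, we would have to lose about a tenth of the SB males, meaning their true mean would need to be nearer 7.35 mg. On our working weights, the cutoff costs us only four or five.

Next we look at diploids leaking under the line. About 2.3% of them will, so if they make up, say, 90% of males, we weigh roughly 4,000 ants and type about 80 diploids alongside our 400 haploids. With reasonably variable microsatellites, roughly 1% of those would look homozygous at all four, and any Gp-9 heterozygotes would give themselves away. That leaves about one misclassified male at most, so diploids cost us effort but hardly affect the ratio.

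We should see an essentially even split, about 198 SB to 202 Sb, or 49% to 51%. Chance will usually put the SB count between roughly 178 and 217, and the 8.0 mg cutoff can stay as it is.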